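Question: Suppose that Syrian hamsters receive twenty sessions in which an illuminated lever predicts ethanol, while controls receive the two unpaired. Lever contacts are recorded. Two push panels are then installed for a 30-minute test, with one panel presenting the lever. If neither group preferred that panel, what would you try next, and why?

Model answer: The test demands a new action and scores it immediately. Under such conditions, a null may reflect the timing of measurement, because animals could still be exploring or learning the consequences. Equal panel pressing might therefore lead us to abandon a cue that can reinforce behaviour.

Rats poking for ethanol cues sometimes show a preference only in some later sessions, and only if they are sign-trackers, which engage the lever in training. The exploration account is unconfirmed, and brief habituation does not assure first-test success. Outcomes vary among laboratories, and food cues commonly work immediately, so a delay in hamsters is a possibility requiring a check.

I would continue to about four daily tests without ethanol, keeping the same active panel. Before continuing, I would classify sign-trackers from training records and specify corrected comparisons, including these animals against the other paired hamsters. I would then analyse group, panel and session together, looking for a larger active-minus-inactive difference in paired animals than in controls.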